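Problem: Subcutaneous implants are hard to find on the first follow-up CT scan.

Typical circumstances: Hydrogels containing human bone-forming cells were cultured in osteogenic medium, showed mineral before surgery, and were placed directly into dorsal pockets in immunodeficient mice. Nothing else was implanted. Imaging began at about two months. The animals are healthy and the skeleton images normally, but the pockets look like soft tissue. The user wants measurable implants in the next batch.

Most people first lower the threshold and wait another month for the mineral to build up. Lowering the threshold admits noise and soft tissue, and waiting is likely to make matters worse. Without an osteoinductive factor, mineral formed in culture can be visible for about three weeks under the skin and then be resorbed after about five. The scan has probably come too late.

1. Confirm from the surgical record that no BMP-2 was given. If the schedule came from a publication, see whether those implants received it, and follow the arm that matches yours.

2. Decide whether the implant has to last. If it does, or if you need trabecular bone or marrow, add BMP-2 at implantation. The host may then contribute mineral, so verify its origin if that matters.

3. Otherwise, move the work forward. Scan at weeks 1, 2 and 3, and complete terminal measurements by week 3. Do not count on growth between scans.

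4. Help the gels show up early by giving supersaturated calcium and phosphate during the first three days of osteogenic induction. Confirm visibility by CT before surgery and keep that scan as a baseline. Some of this mineral may be chemical precipitate, and a strong starting signal does not show that it will persist.

5. Before committing the batch, scan a few animals weekly through week 5, using a fixed threshold and a hydroxyapatite phantom. The timing rests on little evidence and may shift with donor, gel and mineral load.

6. Calculate mineral content as mineralized volume times mean mineral density. Divide by the same implant's baseline content to obtain retention, and set the endpoint before retention falls substantially.

7. Confirm mineral in the explants by histology.

This time window should not be applied to bone defects, dense ceramics or constructs that deliver growth factors.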